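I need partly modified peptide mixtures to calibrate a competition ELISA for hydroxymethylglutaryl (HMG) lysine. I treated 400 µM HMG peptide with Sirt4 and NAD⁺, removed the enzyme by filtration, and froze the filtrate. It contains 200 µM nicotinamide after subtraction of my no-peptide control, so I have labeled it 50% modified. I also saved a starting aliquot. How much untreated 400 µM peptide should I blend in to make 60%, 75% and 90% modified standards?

Hold off on blending, because your stock may be closer to 80% modified. HMG peptide makes Sirt4 hydrolyze NAD⁺ in addition to using it for deacylation, so only around 40% of the nicotinamide represents product. Your control had no peptide to set off that hydrolysis.

Provisionally, you have 0.4 × 200 = 80 µM deacylated peptide and 320 µM still modified. If so, adding untreated peptide could never give 60% or 75%. The factor is weakly established and may shift with sequence or conditions, so standards require a direct measurement.

1. Mix samples of the starting aliquot and filtrate with equal volumes of 0.5% trifluoroacetic acid.
2. Quantify HMG and unmodified peptide by reverse-phase HPLC or LC-MS against pure standards, allowing for the twofold dilution. This step determines the accuracy of your whole ELISA curve.
3. Confirm that the HMG peptide lost equals the product gained. A gap could mean that peptide stuck to the filter.
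4. Calculate the coupling fraction, f = product formed / 200 µM.
5. Put the acetyl version through the same procedure. It should yield about one product per nicotinamide. If it also runs low, inspect your calibration and recovery first.
6. Relabel the stock with its measured modified fraction, m. Once both stocks have equal total peptide concentrations, the volume fraction of untreated stock for a target t is (t − m) / (1 − m). If m is 0.80, equal volumes give 90%.
7. For targets below m, add synthetic unmodified peptide of the same concentration at a volume fraction of 1 − t/m. With m at 0.80, that is 25% of the final volume for the 60% standard and 6.25% for the 75% standard.

For future batches made identically, f × blank-corrected nicotinamide will estimate progress, provided you confirm that f stays steady over time. Still measure each finished batch directly before using it as a standard.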